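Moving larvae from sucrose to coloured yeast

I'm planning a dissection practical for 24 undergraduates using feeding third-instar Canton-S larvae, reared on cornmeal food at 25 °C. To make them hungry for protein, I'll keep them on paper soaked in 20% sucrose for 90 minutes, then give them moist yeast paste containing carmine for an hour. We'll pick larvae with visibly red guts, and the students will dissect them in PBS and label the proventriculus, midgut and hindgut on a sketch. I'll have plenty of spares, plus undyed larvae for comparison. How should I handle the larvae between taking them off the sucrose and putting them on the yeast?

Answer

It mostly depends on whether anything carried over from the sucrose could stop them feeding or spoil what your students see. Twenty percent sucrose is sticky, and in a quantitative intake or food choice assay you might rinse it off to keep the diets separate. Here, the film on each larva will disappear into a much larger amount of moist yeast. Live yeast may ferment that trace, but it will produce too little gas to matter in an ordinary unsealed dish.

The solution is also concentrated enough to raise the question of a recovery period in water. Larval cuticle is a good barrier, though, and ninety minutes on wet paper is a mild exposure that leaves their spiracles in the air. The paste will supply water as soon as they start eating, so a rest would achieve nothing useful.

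They may still arrive thirsty, since 20% sucrose is about 0.58 M and can draw water from them. How much that shows after ninety minutes could not be predicted from the concentration, but limited experimental evidence suggests that such larvae drink more and crawl faster, as well as eating more yeast. That would matter if you were measuring their behaviour and attributing it to protein hunger alone. Your students are only labelling anatomy in larvae chosen for red guts, so why the animals ate makes no difference, and your spares cover any poor feeders. Even if the colour is uneven, the proventriculus is recognisable as a bulb, and the Malpighian tubules mark where midgut meets hindgut.

Just lift the larvae off the paper with a soft, damp paintbrush, put them straight onto the carmine yeast and start your hour. A quick rinse and blot is fine if they are sticky. That should give you plenty of well-coloured larvae for all 24 students.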